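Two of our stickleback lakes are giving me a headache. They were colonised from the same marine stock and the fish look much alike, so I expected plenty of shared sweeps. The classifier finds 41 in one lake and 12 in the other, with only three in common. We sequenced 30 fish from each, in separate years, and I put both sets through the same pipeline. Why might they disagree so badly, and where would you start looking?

My first suspicion is that the scan has different power or false positive rates in the two lakes. Real differences could explain low overlap, but I'd want to account for 41 versus 12 before interpreting it.

Start with the sequencing, because lake and year are confounded and it's quick to check. The same pipeline won't equalise differences in depth, library preparation or instrument. Compare depth, missingness, duplicate rate and heterozygosity per fish, and see whether the calls cluster in poorly covered windows. If the batches differ, downsample to matching depth, call genotypes jointly, apply one shared accessibility mask and rerun. Converging counts would point to a batch effect.

Demography is the other strong candidate. A harsher founder bottleneck in one lake can both mimic sweeps and hide real ones, particularly if you used one trained model for both. Compare diversity, frequency spectra and linkage decay with each other and with your training simulations. If they differ after matching coverage, fit a history for each lake, retrain separately and set thresholds to the same false positive rate. A PCA and kinship check will also reveal recent marine admixture or sampled families.

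Hard cutoffs exaggerate disagreement as well. Merge adjacent calls into regions, then look at each region's raw sweep probability in the other lake. Elevated scores or nearby linked calls suggest sharing that you've missed. This matters in sticklebacks, which often adapt from old standing variation and leave soft or partial sweeps that classifiers detect poorly. If both populations are low plated, Eda is a useful control. A freshwater haplotype that is near fixation in both but called in only one shows a detection gap.

If you trained only on completed sweeps, an allele fixed in one lake but still rising in the other may be labelled linked there, since it can resemble a completed sweep's flank. Partial soft sweeps often pass as neutral too. This varies between models, so test yours on simulated partial sweeps. If it misses them, retrain with partial hard and partial soft classes and a linked class for each, though the soft ones will remain difficult.

If the classifier remains ambiguous, compare each lake with marine fish using windowed FST, and ask whether the same alleles have risen. Differences that survive all this may well be real, since similar looking fish can adapt through different loci and face different diets and parasites.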